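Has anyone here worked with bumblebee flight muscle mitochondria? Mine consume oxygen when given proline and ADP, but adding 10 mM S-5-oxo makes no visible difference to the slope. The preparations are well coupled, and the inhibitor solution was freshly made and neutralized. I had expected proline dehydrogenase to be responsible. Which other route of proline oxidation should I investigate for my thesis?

Most people would start hunting for another enzyme, but you have not excluded this one. S-5-oxo is inconsistent even between organs of one species. At 10 mM, it inhibits proline respiration in mitochondria from mouse liver while having essentially no effect on those from kidney. The older compound, tetrahydro-2-furoic acid (THFA), works in both.

Try THFA next. Establish a rate with 5 mM proline and 2 mM ADP, without glutamate, malate or succinate, and then test 2, 5 and 10 mM. Don't raise proline between runs, as it competes with the inhibitor. Test your S-5-oxo stock on mouse liver mitochondria if you can get some.

Then assay the enzyme itself. Permeabilize mitochondria with alamethicin, incubate with 10 mM proline and matched inhibitor doses, stop with trichloroacetic acid, and develop with 2-aminobenzaldehyde. Read at 440 nm against a proline-free blank. This matters because the mouse evidence is narrow and may not transfer to bees. If THFA reduces both product formation and oxygen uptake, proline dehydrogenase remains your explanation.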